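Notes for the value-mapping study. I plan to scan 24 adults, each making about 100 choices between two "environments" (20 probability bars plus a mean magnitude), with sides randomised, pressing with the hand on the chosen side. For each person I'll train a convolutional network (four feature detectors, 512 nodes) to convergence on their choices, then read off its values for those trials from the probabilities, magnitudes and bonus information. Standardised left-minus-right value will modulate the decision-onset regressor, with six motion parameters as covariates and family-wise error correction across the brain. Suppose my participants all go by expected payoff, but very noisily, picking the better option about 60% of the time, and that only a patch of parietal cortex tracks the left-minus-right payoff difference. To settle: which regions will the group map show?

Let's follow what the network learns. We give it hundreds of nodes and only 100 choices, train to convergence, then read values from those same trials. With choices just 60% consistent with payoff, it can fit them far better by memorising the noise. Our left-minus-right value will therefore be positive on nearly every left choice and negative on nearly every right one.

Those choices are also left-hand and right-hand presses. Randomising sides doesn't break that link, and head-motion covariates don't remove motor activity.

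How much payoff information survives? At 60% accuracy, choice correlates with payoff difference at roughly 0.2–0.25. Our regressor might do somewhat better, but its correlation with response hand could be roughly 0.8 or more. Hand responses are also strong and anatomically consistent across people.

So we should expect mainly a motor map: positive effects in right sensorimotor cortex and left cerebellum, and negative effects in left sensorimotor cortex and right cerebellum. The true parietal patch will be diluted and may well miss correction. To recover it, we should use expected payoff directly, or a constrained model's held-out predictions, and include response hand as a regressor.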